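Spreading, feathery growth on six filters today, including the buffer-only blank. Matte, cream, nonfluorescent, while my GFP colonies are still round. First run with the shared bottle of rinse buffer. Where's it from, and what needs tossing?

The shared rinse buffer is the prime suspect, since it is new to the run and the buffer-only blank grew. Matte, cream, feathery growth suggests an environmental Bacillus or a relative, although appearance cannot identify it. Your round GFP colonies suggest that your stock is fine.

Take the bottle out of use and tell the other users. Save a few millilitres for testing, then autoclave and discard the rest, along with anything made from it and the six filters and their plates. Keep those plates closed. Repeat the run for quantitative work, since even normal-looking colonies may have been competing for nutrients. Keep your freezer stocks and unopened supplies.

The blank also touched a membrane, agar and your tools, so check those overnight. Spread 100 to 200 µL of the suspect buffer directly on agar, alongside fresh sterile buffer, an untouched membrane on agar and an unopened plate. Incubate as usual, and read again at 48 hours. Discard the membrane pack or plate batch only if its control implicates it. If all stay clean, test a larger buffer volume by filtration and run fresh buffer through your usual apparatus.

Before restarting, autoclave the forceps and filter holder and give the bench ten minutes with fresh 10% bleach, because ethanol does not reliably kill spores. Use your own single-use buffer aliquots from now on.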